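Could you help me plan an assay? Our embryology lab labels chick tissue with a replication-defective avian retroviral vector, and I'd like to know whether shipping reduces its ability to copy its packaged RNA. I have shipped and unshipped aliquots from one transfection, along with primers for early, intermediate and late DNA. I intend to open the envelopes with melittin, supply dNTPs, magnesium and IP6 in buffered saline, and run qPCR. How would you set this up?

Include millimolar ribonucleotides, and test their effect on the unshipped material first. Permeabilized murine leukemia virus (MLV) makes little DNA on IP6 and dNTPs alone, and long products suffer badly. If your vector behaves similarly, both aliquots could look damaged. The requirement has been established in just one MLV buffer system, so treat this recipe as a starting point.

1. Make a double-strength mix containing 50 mM Tris (pH 7.4), 150 mM NaCl, 6.6 mM MgCl₂, 80 µM IP6, 12.5 µg/mL melittin, 104 µM dATP, 120 µM dCTP, 92 µM dGTP and 160 µM dTTP. Include ATP at 13.4 mM, GTP at 3.5 mM, UTP at 1.4 mM and CTP at 0.36 mM. Use neutralized nucleotides, and don't add magnesium to cover chelation unless a test supports it.
2. Remove transfection plasmid with DNase, and inactivate it before opening the particles.
3. Add 8 µL of particles and 2 µL of water to 10 µL of mix.
4. Set up a matched tube without ribonucleotides, which tells you whether your vector needs them. Also leave out IP6, melittin and dNTPs one at a time, and add AZT triphosphate to another tube. With MLV, each change should cut the signal substantially.
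5. Hold at 37 °C for 10 hours. Take a time course before extending this, since early and intermediate DNA can fall after peaking.
6. Clean up on columns, quantify your three targets, and check for long DNA by endpoint PCR.
7. Once the assay works, compare shipped and unshipped aliquots at equal particle input.

For a simpler mix, try ATP or CTP alone at 6.7 mM final, as either suffices for MLV. GTP, UTP and additional IP6 protect its cores but leave synthesis weak. Let DNA output guide every adjustment, because core stability does not predict activity.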